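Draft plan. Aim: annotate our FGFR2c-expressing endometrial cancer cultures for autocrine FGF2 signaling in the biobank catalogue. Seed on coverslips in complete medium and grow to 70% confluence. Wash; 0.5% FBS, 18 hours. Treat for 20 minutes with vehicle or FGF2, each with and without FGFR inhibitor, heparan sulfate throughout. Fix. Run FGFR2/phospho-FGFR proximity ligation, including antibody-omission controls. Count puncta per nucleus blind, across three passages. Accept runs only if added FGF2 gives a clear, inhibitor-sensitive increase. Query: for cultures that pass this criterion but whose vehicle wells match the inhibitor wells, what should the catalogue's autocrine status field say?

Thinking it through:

Matching vehicle and inhibitor wells would ordinarily suggest that no endogenous ligand is driving the receptor. The acceptance criterion makes failed antibodies, unresponsive receptors and inactive inhibitor unlikely. Heparan sulfate is supplied, and receptor phosphorylation generally turns over quickly enough for twenty minutes of inhibition to reveal ongoing activity.

Those controls establish that the cells can receive FGF2, but an autocrine loop also requires them to release it. Serum starvation is a fair test when ligand continues to leave the cell, as is often true of conventionally secreted growth factors. FGF2 has no signal peptide. It crosses the plasma membrane directly, through a process dependent on phosphoinositides and promoted by kinase activity, and it also escapes from injured cells. Its release can therefore depend on growth conditions, including serum.

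Washing and then holding the cultures in 0.5% FBS for eighteen hours could thus remove soluble FGF2 while reducing its replacement, though labs report mixed results on whether starvation suppresses such loops. Some ligand may remain bound to the matrix, but nothing here shows that enough remains to signal. A culture with a real loop in complete medium could then have no inhibitor-sensitive baseline and still respond well to added FGF2, which bypasses export altogether. Three passages would simply reproduce that result. How often this would happen in these cultures is uncertain, but the risk is credible enough to make a negative label unsafe.

The field should read "Undetermined: responsive to exogenous FGF2, with no basal FGFR2 activation detected after 18 hours in 0.5% FBS." To resolve it, repeat the assay on unstarved cultures in their own conditioned complete medium, comparing vehicle, inhibitor and an FGF2-neutralizing antibody.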